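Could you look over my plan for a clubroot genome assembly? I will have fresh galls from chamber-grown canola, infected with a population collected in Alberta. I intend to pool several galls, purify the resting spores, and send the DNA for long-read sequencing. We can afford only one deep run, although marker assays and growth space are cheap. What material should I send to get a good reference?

An assembly from pooled galls could stitch several genotypes into a genome that none of them has. Raise isolates first, each from all the spores in one intact, washed host cell. These usually establish and are nearly pure even when the gall is highly mixed, probably because one genotype dominates each cell. Single-spore attempts can mostly fail. Run a few pots of those and of dose-matched bulk spores alongside, comparing infection and purity. Test each isolate at markers that are mixed in its parent, and spend your deep run on one that passes.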